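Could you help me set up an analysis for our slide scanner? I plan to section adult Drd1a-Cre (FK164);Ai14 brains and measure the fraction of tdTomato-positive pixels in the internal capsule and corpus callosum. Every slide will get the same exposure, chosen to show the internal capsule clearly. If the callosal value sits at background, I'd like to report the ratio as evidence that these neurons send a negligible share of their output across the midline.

Your scanner counts a pixel when labeled material there gives enough signal to pass a threshold. An undetected axon and a nonexistent axon thus get the same score, however good the internal capsule looks. In these mice, Ai14 leaves the callosum blank although Cre-dependent viral GFP labels fibers in it, so your ratio cannot establish negligible output.

Add a tracing group from the same cross. Give each mouse 200 nL of AAV2-CAG-Flex-ArchT-GFP on one side, distributing motor, somatosensory and visual sites among animals. Include large, strongly expressing injections, note their extent, and inject a Cre-negative littermate the same way.

Fix the brains three to four weeks later and scan an ordered series at about 1 μm per pixel. Extend your outlines to the opposite cortex, starting across from the injection, because visual injections can yield branches there with no recognizable crossing.

Count those fibers once the GFP somata prove tdTomato-positive and the littermate proves blank, repeating with a smaller dose if necessary. Base your statement about crossing axons on this group.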